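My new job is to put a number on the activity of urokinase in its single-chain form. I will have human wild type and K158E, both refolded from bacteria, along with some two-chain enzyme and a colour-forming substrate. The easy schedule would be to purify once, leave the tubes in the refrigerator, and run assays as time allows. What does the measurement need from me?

Above all, I need to control storage. At a few micromolar in PBS at 4 °C, uninhibited wild type gets about ten times more active over a month, because two-chain molecules cleave and activate their neighbours. I can't exempt K158E. It resists plasmin, yet its measured activity creeps up too, by around a tenth of wild type's absolute gain. With a precursor this feeble, a trace of active enzyme could be most of what I see.

So I will do the following for both proteins:

1. I will add benzamidine to 10 mM as soon as they are purified.
2. Just before use, I will take it out by size exclusion, since leftover inhibitor would lower my rates.
3. I will assay straight away, with 100 nM protein and 50 µM S-2444 at pH 7.4 and 37 °C.
4. I will subtract blanks and normalise to the two-chain standard, over several independent runs.
5. I will do this on the same batch when fresh and after my usual storage time, at equal concentration and free of inhibitor.

Is that sure to work? No. I can rely on benzamidine being a reversible inhibitor and on the column separating it from the protein, so the routine is workable. How much protection it buys isn't established, which is why step 5 is there. If the later value exceeds the fresh one by more than the scatter between runs, storage is inflating my number.

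Nor can I count on the column to rescue an activated sample. The two chains stay joined by a disulfide, so the active enzyme weighs essentially what the precursor does and comes off with it. Even my first-day signal could come from such a trace.

I'll put inhibitor in both tubes from the start and write "no more than" in front of each result.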